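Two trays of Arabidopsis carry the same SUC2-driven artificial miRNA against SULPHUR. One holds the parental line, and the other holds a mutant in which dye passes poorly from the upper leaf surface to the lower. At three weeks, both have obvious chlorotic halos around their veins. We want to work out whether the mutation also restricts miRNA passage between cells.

Move miRNA production to the epidermis with ATML1. Halos reflect local spread plus phloem delivery through primary plasmodesmata, so the second contribution can hide losses in the first. An epidermal source must instead supply mesophyll through secondary plasmodesmata.

Roughly, M = E × T, where M and E are mesophyll and epidermal miRNA levels and T represents transfer. Lower T reduces M, partly regreening the blade while epidermal silencing ideally persists. Because E can fall too, low abundance cannot exclude impaired transfer. Rearranging gives T = M/E, so a ratio below the reporter parent's suggests restricted movement.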